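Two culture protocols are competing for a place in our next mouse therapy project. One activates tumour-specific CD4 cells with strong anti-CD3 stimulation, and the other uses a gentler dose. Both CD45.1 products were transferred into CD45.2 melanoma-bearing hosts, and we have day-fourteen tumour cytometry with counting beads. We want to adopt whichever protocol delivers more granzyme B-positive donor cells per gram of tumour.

All N donors inherit CD45.1, but under persistent antigen a fraction f may lack CD4. A CD4 gate therefore sees N(1 − f).

Let p and q be the granzyme-positive frequencies in CD4-positive and CD4-negative donors. The desired count is N[(1 − f)p + fq], so that gate loses Nfq. The loss can be substantial because q tends to exceed p, although the omitted cells co-produce cytokines less often.

Stronger stimulation may raise f, potentially reversing your ranking. Therefore, gate live singlets on CD45.1 first, split by CD4 to measure f for each protocol, and compare total granzyme-positive donors per gram.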